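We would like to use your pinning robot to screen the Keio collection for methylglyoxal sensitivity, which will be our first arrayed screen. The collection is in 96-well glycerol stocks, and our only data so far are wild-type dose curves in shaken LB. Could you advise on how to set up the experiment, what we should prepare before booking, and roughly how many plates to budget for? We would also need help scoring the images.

I would start with a small pilot on agar, then screen at 1536 density with four spots per mutant. Your liquid curves give a starting range, but inhibitory doses often shift on pinned plates.

For the pilot, pin the parent, BW25113, and one or two library plates onto no drug and five concentrations spanning roughly a quarter to four times your liquid IC50. Include gloA and gshA mutants as sensitive controls. Choose two doses that clearly affect those controls while reducing parent colony size by about 10 to 30%. If even the lowest dose is too harsh, go lower at your final pinning density, since a shaken culture detoxifies methylglyoxal collectively and small spots on agar may cope less well. Methylglyoxal reacts with medium components, so use one bottle throughout, add it in a hood to agar cooled to 50 °C, and use plates at a consistent age, ideally within a day.

Before booking, have your plate maps in a spreadsheet, a working copy of the stocks, and level, evenly dried rectangular plates, checking with us that they fit the robot. Revive the collection on LB with 25 to 30 µg/mL kanamycin, but omit it from assay plates so that the parent can grow.

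One copy of the roughly 4,000 mutants occupies about 45 plates of 96, which condense to 12 at 384 density and give 12 at 1536 in quadruplicate. A control and two doses, in three independent runs, need 108 assay plates. With revival, source plates, the pilot and spares, budget about 250, or nearly double for both independent isolates. Allow three to four weeks. Screening at 384 density is more forgiving if the pilot looks noisy, but needs more plates for equal replication.

For scoring, photograph under fixed lighting at about 8 and 16 hours at 37 °C, before colonies crowd. Measure sizes with gitter or Iris, correct for plate and edge effects, and compare each mutant with its own untreated size. Send us the pilot images first so that we can settle the analysis early. Finally, confirm hits by dilution spotting, PCR and the second isolate.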